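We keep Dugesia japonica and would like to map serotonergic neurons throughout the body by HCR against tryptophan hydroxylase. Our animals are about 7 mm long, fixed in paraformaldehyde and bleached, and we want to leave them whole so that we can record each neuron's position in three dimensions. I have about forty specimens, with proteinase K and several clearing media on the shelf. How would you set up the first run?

Make DEEP-Clear S1 your starting treatment, for 30 minutes at 37°C after bleaching. In small Schmidtea it gives brighter cells and more uniform interior labeling. Digestion alone mostly extends the reach of the label, which can leave neurons too faint to outline, and it brings no extra benefit on top of S1.

That ranking comes from one laboratory and may not hold in your larger species. Divide a pilot batch into S1, proteinase K and untreated groups, and handle them identically afterward.

Wash in SSCT, prehybridize for 30 minutes at 37°C, and hybridize for two hours at that temperature with probes at 10 nM. Do the four 30-minute probe washes on the bench, as this roughly triples the Schmidtea signal relative to 37°C. Amplify overnight at room temperature using 60 nM per hairpin. Choose ProLong Glass or Fluoromount-G for mounting, and keep away from Scale S4, which eliminates HCR fluorescence.

Pick the treatment from single deep planes and intensity-versus-depth plots at constant settings. Because cool washes lower stringency, also examine no-probe animals and tissue known to lack the transcript.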